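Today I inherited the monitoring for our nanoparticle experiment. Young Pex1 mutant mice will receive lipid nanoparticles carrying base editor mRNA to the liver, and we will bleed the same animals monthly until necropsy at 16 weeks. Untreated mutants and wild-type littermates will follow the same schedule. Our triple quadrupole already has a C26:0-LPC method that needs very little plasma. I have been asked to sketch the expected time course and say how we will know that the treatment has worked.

My first impulse is to draw LPC sliding down toward wild type, but that assumes it follows the liver's overall C26:0 burden. This instrument method sees one minor phospholipid species. Its concentration depends on synthesis, remodeling and clearance, and perhaps on tissues we will never edit. It can stay high for months after the liver recovers, so I will draw it tracking the untreated curve.

Would measuring it in liver solve the problem? No, I should expect it to remain high there too, even with total hepatic C26:0 close to normal. Hydrolysis sums so many lipids that an unchanged small pool disappears in the total.

I therefore need other markers, chosen by source. Phytanic and pristanic acids come from the chow, and corrected liver should bring their plasma levels to normal by the final bleed. Very-long-chain fatty acids are made throughout the body. I expect total plasma C26:1 to drop substantially, total plasma C26:0 to drop only a little, and brain totals to stay unchanged. The dietary acids get first claim on our limited plasma.

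At necropsy I will reserve liver from each mouse for total fatty acids, C27 bile acid intermediates and LPC. The first two should largely normalize and will carry the efficacy claim.

At every age, I will check that the controls separate and then compute (untreated − treated) / (untreated − wild type) for each marker. I will bootstrap whole mice for confidence intervals, since the bleeds are repeated. A climbing value suggests delayed rescue, while one that stays near zero suggests no response within our window.

Before anyone redoses because of LPC, I want editing, ABCD3 staining and histology beside the responsive lipids. If those are poor as well, I will suspect insufficient correction.

My expectations rest on viral delivery in one model, so our paired samples must confirm them for nanoparticles. I cannot call persistent LPC permanent or benign.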